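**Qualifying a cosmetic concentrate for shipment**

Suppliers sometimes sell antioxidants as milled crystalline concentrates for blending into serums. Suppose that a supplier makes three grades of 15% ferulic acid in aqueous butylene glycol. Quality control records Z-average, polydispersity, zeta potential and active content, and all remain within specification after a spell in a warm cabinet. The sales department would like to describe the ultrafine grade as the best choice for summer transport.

Coarse crystals can coexist with a nanoparticle population whose measured size hardly changes. Dynamic light scattering uses a small diluted sample, from which scarce needles are easily lost. Zeta potential addresses aggregation, and active content includes needles and nanoparticles alike. Moreover, the ultrafine grade may tolerate summer worst, since its more soluble particles supply crystal growth and heat accelerates the exchange.

Any claim should therefore wait for microscopy. Mix each fresh grade, place it undiluted under a coverslip, and photograph a set number of fields at 200× and 500× before it can dry. A grade showing needles over 2 µm long fails at the outset. Hold the other grades in closed containers for ten days, both at room temperature and at 40 °C, and repeat the examination. Discard those that develop needles, even if they meet every existing specification.

Verify the preferred needle-free grade in new lots and in the serum itself. Experience with this screen comes from a narrow range of materials, and very insoluble actives may ripen too slowly to show it in ten days. Passing does not justify an expiry date.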